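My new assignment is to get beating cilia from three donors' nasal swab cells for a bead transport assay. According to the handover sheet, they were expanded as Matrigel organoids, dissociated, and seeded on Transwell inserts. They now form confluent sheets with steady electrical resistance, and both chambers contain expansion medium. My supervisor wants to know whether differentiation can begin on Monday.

Nasal swabs make me think of solid organoids, which ciliate poorly, probably for lack of interior space. That is when four days of Advanced DMEM/F-12 without growth factors can help by opening a lumen, although findings vary among labs and I would test it beside untreated wells. These cells, however, are monolayers on inserts. Their cilia will project into the open upper chamber, so no lumen is needed. On Monday I will airlift as usual, put complete PneumaCult-ALI underneath, and follow ciliation over the coming weeks.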